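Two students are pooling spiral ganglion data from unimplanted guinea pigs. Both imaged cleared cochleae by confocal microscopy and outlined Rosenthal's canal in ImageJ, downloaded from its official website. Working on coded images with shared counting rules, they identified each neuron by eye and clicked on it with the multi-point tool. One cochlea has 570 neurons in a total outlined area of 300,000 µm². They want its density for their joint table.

Question 1: When does the download source threaten such counts?

It matters when the ITCN plug-in detects the cells. The ImageJ website's version reportedly runs at threshold 0.0 and overcounts roughly 1.6-fold, whereas UC Santa Barbara's can be set to 0.1.

Question 2: Do these students need a correction?

They do not, because they picked out every neuron themselves and no detection threshold was involved.

Question 3: What density should they enter?

They should enter 10,000 × 570 / 300,000, which is 19 neurons per 10,000 µm², and pool their data as planned.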